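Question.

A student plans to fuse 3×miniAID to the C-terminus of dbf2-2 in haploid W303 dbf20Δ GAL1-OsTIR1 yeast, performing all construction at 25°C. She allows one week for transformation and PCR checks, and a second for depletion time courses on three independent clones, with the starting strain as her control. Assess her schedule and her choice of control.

Model answer.

Heat sensitivity need not delay construction, because 25°C is permissive for dbf2-2.

The schedule does assume, however, that a mutant keeps its properties after fusion to something else. Tags can block contacts or supply new ones, so they can magnify or hide a mutation's effect. Inactive Parkin illustrates the hiding: a self-associating tag restores its accumulation on damaged mitochondria, probably by letting several molecules bind together. Here the danger is magnification, since an impaired kinase is meeting an essential need without its paralogue. The first week will supply no correct clones, and three surviving colonies could be three mistargeted or suppressed strains passed off as replicates.

C-terminal miniAID makes dbf2-2 dbf20Δ cells inviable without auxin or OsTIR1 induction, probably by reducing activity further. Cutting three repeats to one does not help. She must allow an earlier round of construction to introduce and sequence the dominant downstream bypass CDC14-TAB6-1. Only then should she tag, confirm the dbf2-2 mutations, and check that each clone grows at 30°C except on galactose plus auxin, which still stops proliferation.

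Her control must change too. Deregulated Cdc14 affects phosphorylation and mitotic exit, so she should use the untagged parent carrying CDC14-TAB6-1, matched for temperature, sugar, auxin and cell-cycle stage.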